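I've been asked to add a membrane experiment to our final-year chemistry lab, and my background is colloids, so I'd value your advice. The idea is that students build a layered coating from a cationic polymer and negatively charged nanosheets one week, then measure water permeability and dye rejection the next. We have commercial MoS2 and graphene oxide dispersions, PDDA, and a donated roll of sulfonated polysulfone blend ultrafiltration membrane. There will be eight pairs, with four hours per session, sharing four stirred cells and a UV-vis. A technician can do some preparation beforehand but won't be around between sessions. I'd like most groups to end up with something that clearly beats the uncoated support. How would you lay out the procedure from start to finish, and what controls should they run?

I'd use three PDDA/graphene oxide bilayers, since graphene oxide resists oxidation during a week's wet storage better than MoS2. Trial the whole schedule first, adding bilayers if needed.

Have the technician cut coupons, wash out preservative and soak them overnight. Prepare 1 g/L PDDA and 0.1 to 0.2 g/L graphene oxide, portioned separately for each pair.

In week one, pairs take turns measuring bare support permeance, then coat the active face, starting with PDDA because the support is negative. Use 10 minute dips with three brief rinses, taking about 90 minutes overall. Each pair should coat a spare and refrigerate both in sealed tubes of water.

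Never-dried PDDA/MoS2 coatings can peel off this support in water, which drying at 60 °C for 10 minutes before storage helps prevent. Graphene oxide may not need this, so store dried and undried coupons in your trial, and add the step if the undried ones shed film or reject less dye. Never dry them fully, as the support loses its permeability.

In week two, give each pair 100 minutes on a cell while the others prepare calibration curves. Compact for 20 minutes at 3 bar, within the cell's rating, then weigh permeate at 2 bar. Filter about 20 mg/L of an anionic dye such as Allura Red, discard the first 10 mL, and measure feed, permeate and retentate. Confirm in your trial that the bare support passes most of it. Avoid methylene blue, whose adsorption mimics rejection.

Share the controls across the class: bare support, PDDA alone, and a coated coupon soaked in dye to gauge adsorption. Give the controls any drying step too. Expect better rejection but lower permeance, and keep a few pretested membranes for mishaps.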